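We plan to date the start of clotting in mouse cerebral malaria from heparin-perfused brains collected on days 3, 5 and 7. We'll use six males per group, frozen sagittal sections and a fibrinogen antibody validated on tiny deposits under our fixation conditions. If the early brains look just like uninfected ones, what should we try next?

Most people would blame the antibody, but yours is validated for small deposits. I would look at the step that separates what you keep from what you pour away. Whenever components differ in how readily they stay behind, the remainder misrepresents the original. Lipid vesicles made inside droplets in oil, for example, emerge with an altered recipe because some lipids are preferentially lost, possibly into the oil.

Your flush favours anchored clots. The first coagula in this disease are mobile and transient, so they would probably leave with the blood, and you would call a clotting brain negative.

Try a readout without perfusion. Omit heparin, give fluorescent fibrinogen 48 and 24 hours ahead, and make 15–45-minute two-photon recordings through thinned skull by day 3, including uninfected mice. Count drifting and stationary aggregates separately. Then perfuse and stain those same brains. If coagula appear in life but not in sections, take your onset date from the recordings.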